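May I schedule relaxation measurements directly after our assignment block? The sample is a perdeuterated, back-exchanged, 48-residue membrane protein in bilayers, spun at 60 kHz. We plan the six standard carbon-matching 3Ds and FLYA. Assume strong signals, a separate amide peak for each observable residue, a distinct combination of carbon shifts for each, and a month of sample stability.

Your timetable relies on linking items through shared labels, which goes wrong when different items carry the same label. In membrane proteins near 280 residues, coincident amides and similar carbons are probably why these six spectra can leave three quarters unassigned. There, you would budget from the outset for a 4D CO/CA pair or a 3D nitrogen-linking pair.

That ambiguity needs duplicates, however, and you have none. Each carbon shift belongs to one identifiable amide, and each set of carbons points to one neighbor. So yes, go ahead. Record the six, beginning with (H)CANH, run FLYA and inspect its output as usual, and book the relaxation series to follow immediately.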